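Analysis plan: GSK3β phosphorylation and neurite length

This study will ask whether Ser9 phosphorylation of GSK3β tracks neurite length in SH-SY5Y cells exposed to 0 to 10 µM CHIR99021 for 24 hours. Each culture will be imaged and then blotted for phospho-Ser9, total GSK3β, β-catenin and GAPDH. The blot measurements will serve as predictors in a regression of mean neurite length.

CHIR99021 can decrease GSK3β abundance in addition to blocking its activity, including at our highest dose. A phospho/total ratio could therefore correlate with neurite length through protein loss alone. We will enter phospho-Ser9 and total GSK3β as separate predictors, each calculated as treated band/GAPDH divided by vehicle band/GAPDH. No culture will be excluded for reduced GSK3β, and any decrease will be measured at each dose because its size is uncertain. Ratios will accompany both components, and we will claim more phosphorylated protein only if normalized phospho-Ser9 itself increases.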